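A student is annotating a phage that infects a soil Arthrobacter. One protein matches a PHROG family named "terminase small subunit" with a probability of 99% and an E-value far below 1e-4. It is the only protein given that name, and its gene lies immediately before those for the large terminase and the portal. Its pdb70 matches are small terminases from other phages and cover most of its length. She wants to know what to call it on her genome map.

The answer follows from how a label reaches a protein.

First, related sequences are grouped into a family. The family then receives a name, usually from annotations of some of its members. Finally, a new protein matches the family and inherits that name. The E-value tests only the match, so a naming error passes to every new member with undiminished confidence.

Such an error can leave traces. If the role is essential, its true gene should also be present, giving a duplicate. The misnamed gene may sit with another pathway, and its fold should reflect its real job. All three traces appear for phrog_800 in Kuttervirus, which the September 2021 release calls a small terminase but which is probably a deoxynucleoside kinase. Evidence of that kind overrides even an excellent family score.

Now apply those predictions to the student's protein. The role occurs once, the gene adjoins its packaging partners, and the structural matches support the same function across most of the protein. Nothing points to a naming error. She should write "terminase small subunit", note the release and finish her map.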